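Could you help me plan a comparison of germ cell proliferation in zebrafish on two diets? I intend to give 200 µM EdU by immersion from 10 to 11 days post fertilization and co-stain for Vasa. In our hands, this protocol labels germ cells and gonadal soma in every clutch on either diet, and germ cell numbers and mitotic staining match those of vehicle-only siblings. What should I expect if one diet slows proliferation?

Expect a smaller share of EdU-positive germ cells on that diet, provided that fewer of them pass through S phase during the soak.

The concern with larval zebrafish gonads is that immersion can label the soma while leaving multiplying germ cells blank, so that they are mistaken for resting cells. Results differ between labs, which is why each setup needs checking in germ cells known to be dividing. Yours already passes. The germ cells themselves label reliably on both diets, and your vehicle comparison gives no reason to reduce the exposure.

Split each clutch between the diets, use several tanks per diet, and keep stocking density and age matched. Label and stain the groups together, including standard-diet siblings in every run to confirm that germ cell labeling holds. Score whole gonads blind to diet, and divide the number of cells positive for both EdU and Vasa by all Vasa-positive cells in each larva. Compare diets with the tank as the replicate, and keep your EdU protocol as it is.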